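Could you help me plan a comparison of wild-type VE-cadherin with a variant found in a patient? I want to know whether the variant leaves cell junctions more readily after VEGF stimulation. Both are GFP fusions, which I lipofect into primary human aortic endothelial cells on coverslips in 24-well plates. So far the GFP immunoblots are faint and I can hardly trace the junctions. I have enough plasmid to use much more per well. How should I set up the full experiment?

You need usable expression in healthy cells before you can compare junctions, and extra plasmid is an unreliable way to get it. These cells probably detect the DNA through cGAS–STING, activating TBK1 and IKKε and an interferon response that suppresses your construct. Temporarily inhibiting the kinases with MRT67307 should raise protein about four- to fivefold. Keep your fully supplemented medium throughout.

1. Plate about 40,000 cells per well, aiming for 80–90% confluence the following day.
2. Allow 2.5 µg DNA per million cells, or 100 ng per well. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM. Combine this with 0.75 µL Lipofectamine 3000 in another 50 µL and wait 10 minutes.
3. Bring the wells to 5 µM MRT67307, then add the complexes immediately.
4. Rinse after 4 hours, or earlier if the cells look stressed. The drug does not protect against prolonged exposure to complexes.
5. **Refeed with medium containing fresh 5 µM MRT67307.** Pretreatment alone, or stopping at the rinse, will not work.
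6. Wash at about 24 hours and return to drug-free medium. Further treatment adds nothing, and expression lasts through the next day.
7. Stimulate with VEGF and fix at about 48 hours.

Pilot this with your donor by titrating from zero to 5 µM inhibitor at both 100 and 200 ng DNA. Choose the lowest doses that give adequate signal in healthy cells. Do not add BX795, since the combination lowers endothelial expression.

Give wild type, variant and empty vector identical DNA and drug exposure. Confirm that the wild-type fusion reaches junctions and responds normally to VEGF before interpreting the variant.

The expected gain rests mainly on bulk immunoblots, so blot against an inhibitor-free transfection, count green cells and check viability yourself. Recovery of innate signaling after washout has only been inferred, so verify it if you later study inflammation.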